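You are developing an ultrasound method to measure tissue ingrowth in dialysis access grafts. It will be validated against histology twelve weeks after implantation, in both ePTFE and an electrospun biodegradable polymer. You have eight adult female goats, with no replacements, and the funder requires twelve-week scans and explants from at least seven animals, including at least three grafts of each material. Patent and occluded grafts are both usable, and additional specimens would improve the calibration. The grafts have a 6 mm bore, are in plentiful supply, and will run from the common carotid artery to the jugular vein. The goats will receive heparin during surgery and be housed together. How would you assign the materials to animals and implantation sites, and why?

With eight goats and seven required at twelve weeks, I can afford to lose one animal. An occluded graft still counts, so survival matters much more than patency. The tempting design is one material on each side of every neck, which gives sixteen specimens and controls for differences in healing between goats.

That design works when the second graft adds little danger, as with a short arterial replacement that still delivers blood downstream. These grafts, however, are shunts. A 6 mm connection from carotid to jugular could divert a litre or more per minute, lowering arterial pressure beyond it while raising venous pressure. Two would add a substantial load to the heart.

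The goat's head makes me more uneasy. Its brain is supplied mainly through carotid branches feeding a rete, with little direct help from the vertebrobasilar route. With one shunt, the opposite carotid can compensate and the opposite jugular drains normally. With two, I risk cerebral steal and venous congestion with no untouched side. Because every goat would share that exposure, two losses could easily come together.

The other hazards move me less. Heparin during surgery will not prevent late thrombosis, but thrombosed grafts are usable. Group housing may bring knocks to the neck, though these seem manageable with ordinary wound care. The degradable wall could weaken, but that material must be tested, and pairing would put it in all eight animals. Losing the comparison within each goat costs little, since my real comparison is between ultrasound and histology at the same location. Several matched planes per graft will recover some calibration information, although they are not independent specimens.

I would implant one graft per goat, randomising four to ePTFE and four to the electrospun polymer, with two left and two right placements for each. Any single loss still leaves seven animals and three grafts of each material. I cannot say that bilateral shunts would prove fatal, but I am fairly confident that optional specimens do not justify the risk.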